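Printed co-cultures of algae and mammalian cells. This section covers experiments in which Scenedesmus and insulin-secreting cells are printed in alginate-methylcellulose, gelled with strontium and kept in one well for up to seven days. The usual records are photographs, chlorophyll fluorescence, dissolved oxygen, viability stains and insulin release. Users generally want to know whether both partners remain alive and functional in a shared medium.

Step 5 matters most. Without it, the algae can die over the following days despite looking healthy at first.

1. Prepare TRIS-phosphate (TP) medium using 0.75 g/L sodium nitrate. Omit ammonium chloride, because it harms mammalian cells.
2. Combine three volumes of RPMI with one of TP, keeping serum, supplements and algal trace elements at their full concentrations. Equal volumes lower mammalian viability. Add 100 µg/mL ampicillin instead of penicillin/streptomycin, which damages algae.
3. Print the inks close together with little contact, such as an algal ring around a mammalian core. Preliminary evidence suggests that contact reduces algal survival.
4. Gel the constructs for ten minutes in 70 mM SrCl₂, then withdraw the bath. Have TP ready so that there is no delay.
5. **Cover the constructs completely with TP at once and wait five minutes.** A carefully formulated shared medium does not by itself protect freshly crosslinked algae, and a passing rinse barely helps. The mechanism is unknown and plain buffer is untested, so use TP. Beta cells and islets reportedly tolerate this step. Strontium phosphate precipitation is no reason to omit it, as TP holds less phosphate than RPMI.
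6. Switch to the shared medium and incubate at 37 °C and 5% CO₂. Supply red light of 590–660 nm at roughly 100 µmol photons/m²/s, because continuous white light can kill most beta cells within a day.
7. Follow soaked, unsoaked and TP-only algal constructs on days one, four and seven, since the evidence covers just one strain, crosslinker and blend. Note greening and compute Y(II) = (Fm′ − F)/Fm′, with F the steady light-adapted fluorescence and Fm′ its peak in a saturating flash. Recovery can take four to seven days, so consult dissolved oxygen when early yields are low.
8. Assess mammalian viability with and without step 5. The insulin stimulation index can appear normal when most cells are dead.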